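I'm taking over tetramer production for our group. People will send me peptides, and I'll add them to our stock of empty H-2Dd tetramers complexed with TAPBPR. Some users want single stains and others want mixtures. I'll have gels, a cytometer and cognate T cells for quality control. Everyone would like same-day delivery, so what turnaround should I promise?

I can't promise the same day. Even a high-affinity peptide leaves TAPBPR on these tetramers after an hour, and exhaustive washing won't shift it. Users would need about two and a half times as much for half-maximal staining. That rests on one peptide, so I need a gel for each new one.

My default will be tenfold molar excess peptide overnight at 4 °C, tenfold excess biotin for an hour at room temperature, and separate washes with 1,000 volumes of PBS on 100 kDa filters. I'll confirm by SDS-PAGE, against a no-peptide control, that the TAPBPR band has gone, then titrate beside refolded and irrelevant-peptide tetramers.

Mixtures need more, because traces of chaperone could catalyse exchange. I'll offer a washed sample another high-affinity peptide, and pool only if that peptide's T cells don't stain.

If someone wants a shorter incubation, I'll split a batch between that time and overnight and wash both alike. Unless the band disappears and the titrations match, I'm quoting overnight loading plus time for checks.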